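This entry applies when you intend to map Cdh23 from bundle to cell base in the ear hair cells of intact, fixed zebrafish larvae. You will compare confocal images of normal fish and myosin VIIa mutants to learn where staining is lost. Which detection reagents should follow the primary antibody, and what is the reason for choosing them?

Apply biotinylated secondary, avidin-biotin-peroxidase complex and fluorescent tyramide, in that order, developing both genotypes identically.

The practical reason is established. Fluorophore-conjugated secondaries label bundles, but the cell-body pool is below their detection limit even in normal fish, so its loss cannot show. Amplification reveals that pool and its drastically weaker staining in mutants.

Why mutants lose this staining while retaining some in bundles is unresolved. Transport might be slower, or less protein might be made or survive. Whichever holds, use amplification and score the two compartments separately.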